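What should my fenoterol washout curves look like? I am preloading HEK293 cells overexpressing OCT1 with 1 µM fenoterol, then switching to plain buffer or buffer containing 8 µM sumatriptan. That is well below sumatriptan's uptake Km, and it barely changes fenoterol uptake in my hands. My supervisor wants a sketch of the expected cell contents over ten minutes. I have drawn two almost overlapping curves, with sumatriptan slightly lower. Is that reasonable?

I would provisionally draw sumatriptan above buffer, about twice as high by two minutes. An added OCT1 substrate can inhibit efflux, perhaps because it builds up in the cytosol and obstructs the transporter's inner face. Neither its uptake Km nor your uptake result tells you what happens there.

That size rests on thin evidence and may not carry over to fenoterol. Check by measuring remaining fenoterol at zero, 30 seconds, and 2, 5 and 10 minutes, alongside empty-vector controls. Sumatriptan-to-buffer ratios above one only in the OCT1 cells indicate slowed export through OCT1.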